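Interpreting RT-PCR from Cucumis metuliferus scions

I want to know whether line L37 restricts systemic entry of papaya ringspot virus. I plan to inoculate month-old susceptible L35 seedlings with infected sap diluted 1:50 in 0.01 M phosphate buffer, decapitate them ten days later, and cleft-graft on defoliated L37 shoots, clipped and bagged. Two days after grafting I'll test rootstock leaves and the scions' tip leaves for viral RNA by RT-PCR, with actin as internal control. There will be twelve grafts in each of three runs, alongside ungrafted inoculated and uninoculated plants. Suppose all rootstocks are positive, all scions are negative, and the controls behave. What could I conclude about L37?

Negative scions on infected rootstocks would seem to show that L37 blocks systemic entry. However, this virus travels long distances in the phloem, and a cleft graft needs roughly four days to a week or more to reconnect it. The virus must then reach the tip and accumulate. At two days, even susceptible scions would almost certainly be negative, and neither actin nor ungrafted plants test whether the union conducts. Add L35 scions on infected L35 rootstocks, and sample new growth at about two, three and four weeks, looking for L37 to stay negative after those controls turn positive. As planned, the result would tell you nothing about restriction in L37.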